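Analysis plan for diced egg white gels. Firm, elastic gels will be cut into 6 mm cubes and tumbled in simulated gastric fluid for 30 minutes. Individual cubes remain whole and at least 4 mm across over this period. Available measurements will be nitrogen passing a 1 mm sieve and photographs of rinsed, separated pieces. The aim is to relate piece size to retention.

The separated pieces will be sized as usual. Undisturbed digesta need imaging first when sticky fragments finer than the mesh, as in minced pH 3 whey gel, can join into clumps too large to pass. Here every cube already exceeds the aperture severalfold, so sticking together would not change whether it is retained.

We will calculate d = 2√(area/π) for each piece and report the area share above 1 mm. Passage will be 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, and will be read as dissolved protein and fine eroded material.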